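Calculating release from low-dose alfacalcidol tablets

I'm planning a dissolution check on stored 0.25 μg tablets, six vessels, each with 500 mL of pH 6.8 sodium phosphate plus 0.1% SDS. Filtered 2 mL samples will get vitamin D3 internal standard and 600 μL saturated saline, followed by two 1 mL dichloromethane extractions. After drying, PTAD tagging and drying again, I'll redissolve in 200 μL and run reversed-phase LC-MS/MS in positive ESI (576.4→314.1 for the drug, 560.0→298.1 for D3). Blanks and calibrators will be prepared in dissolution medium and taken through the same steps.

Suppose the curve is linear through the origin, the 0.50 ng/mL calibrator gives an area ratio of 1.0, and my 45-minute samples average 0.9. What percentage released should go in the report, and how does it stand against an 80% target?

Report a mean of 90% of label claim released at 45 minutes, which is 10 percentage points above your 80% target.

With a line through the origin, an area ratio of 0.9 corresponds to 0.9 × 0.50 = 0.45 ng/mL. In 500 mL, that is 225 ng, or 0.225 μg of the labelled 0.25 μg. The tenfold concentration from 2 mL to 200 μL needs no correction, because the calibrators go through it too.

The medium might seem a threat to so small a signal, since each sample contains about 2 mg of SDS and less than 1 ng of drug. To change the result, though, it would have to produce a signal at your transitions or alter the drug-to-D3 ratio differently in samples and calibrators. Phosphate stays in the aqueous layer. Some dodecyl sulfate may carry into the dichloromethane, but neither it nor phosphate should give 576.4→314.1 or 560.0→298.1 at the analytes' retention times, and your processed blanks would reveal any such background. Residual detergent could suppress ionisation, but the calibrators contain the same medium and undergo the same extraction, so that effect is already built into the curve. The internal standard further corrects for tube-to-tube losses. Pulling a true value below 80% up to 90% would take a bias of more than 12% confined to the samples, and the shared medium gives no reason to expect one.

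List the six individual results alongside the mean. If 80% is a formal pharmacopoeial Q value, first-stage acceptance requires every tablet to reach at least 85%, which here means an area ratio of 0.85 or higher.

The report can read: "Mean alfacalcidol release at 45 minutes was 90% of label claim (n = 6), exceeding the 80% target."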